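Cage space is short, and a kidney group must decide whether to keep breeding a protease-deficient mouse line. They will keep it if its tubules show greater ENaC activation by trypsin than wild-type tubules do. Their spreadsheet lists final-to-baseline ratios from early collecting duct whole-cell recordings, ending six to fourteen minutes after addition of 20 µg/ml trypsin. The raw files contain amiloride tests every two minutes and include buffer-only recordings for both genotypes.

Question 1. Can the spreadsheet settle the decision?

The late, unequal endpoints make it unreliable. Activation usually wanes after 3–5 minutes, while this segment's spontaneous rise accumulates, potentially hiding or creating a genotype difference.

Question 2. What should replace those ratios?

Check that the traces peak early, then divide each cell's amiloride-sensitive current at +3 minutes by its −1 minute value. Subtract the same genotype's mean buffer-only ratio for those times.

Question 3. What would justify keeping the line?

Corrected activation should be convincingly greater in mutants, with a rapid rise above the buffer traces and absolute currents that support the ratios.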